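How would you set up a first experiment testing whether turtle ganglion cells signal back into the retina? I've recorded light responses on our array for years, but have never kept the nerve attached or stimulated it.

I'd stimulate the optic nerve with a suction electrode while recording on your usual array, and look for firing changes that follow the directly evoked antidromic spikes.

Keep several millimeters of nerve, avoid stretching it, and leave a small collar of sclera around the disc. Mount the retina ganglion side down with the disc just off the array, so the collar doesn't spoil contact. If isolation keeps damaging axons, use an eyecup and a penetrating electrode.

- Draw the stump into a snug, fire-polished glass tip, with the return wire just outside to limit the artifact.
- Use an isolated stimulator and biphasic pulses of 0.1 to 0.2 ms per phase. Increase from about 10 µA until recruitment plateaus. If nothing appears by 1 mA, check the fit and recut the stump.
- Identify antidromic spikes by their fixed latency and collision with spontaneous or light-evoked spikes. Allow tens of milliseconds for slow axons.
- Interleave about 100 trials each of single shocks, short trains (five to ten pulses at 50 Hz) and no shock, roughly five seconds apart.
- Repeat during a light stimulus that sustains firing, since you can't see suppression in a silent cell.

Compare shock and blank histograms over 500 ms, scoring early and late changes separately. Units without an antidromic spike are the most informative, because their own refractoriness can't explain a pause, so include a submaximal current. Finish by crushing the nerve between electrode and eye, which should abolish the effect unless current is spreading to the retina. A brief early burst is weaker evidence of feedback than a pause, since nerve shocks may change the cells' own excitability, which neither a missing antidromic spike nor the crush rules out.

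Another complication is that turtles have a few centrifugal fibers, which your shocks will also excite. If you find an effect, test glutamate antagonists, a gap junction blocker (100 µM meclofenamic acid) and inhibitory blockers (100 µM picrotoxin with 1 µM strychnine) in separate preparations, checking that antidromic spikes survive. A pause that needs both gap junctions and inhibition suggests coupled amacrine cells. If meclofenamic acid removes the pause but spares the burst, coupling alone is unlikely to explain the burst. Driving one ganglion cell with a patch pipette while recording its neighbors is then the most direct test of where the signal starts.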